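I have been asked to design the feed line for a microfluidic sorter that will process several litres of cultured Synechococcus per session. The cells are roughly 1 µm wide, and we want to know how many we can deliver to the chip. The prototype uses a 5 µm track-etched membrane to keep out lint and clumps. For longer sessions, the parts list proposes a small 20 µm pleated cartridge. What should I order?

I shouldn't choose by cell diameter. A 20 µm cartridge, pleated or spun-bonded, costs a third to a half of these cells, while the finer membrane delivers almost all of them. If fibres catch cells deep inside the material, that would explain the difference. Pleated polypropylene at 35 µm can restore recovery to around 90%, though I can't count on that from every maker. I'll order that grade, run a counted culture through the whole line at sorting flow three times, and adopt it only if cytometer counts show recovery comparable to the membrane's.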